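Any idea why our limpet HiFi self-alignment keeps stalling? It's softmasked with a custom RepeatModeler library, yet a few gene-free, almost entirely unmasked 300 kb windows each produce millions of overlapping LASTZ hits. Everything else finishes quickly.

Those windows are probably satellite arrays that RepeatModeler missed. Every unmasked copy aligns to every other, so hits grow quadratically. A self dot plot of a 20 kb slice should show parallel diagonals.

- Run Tandem Repeats Finder on the windows with `2 7 7 80 10 50 2000`, and add the results to your softmask. If it finds little, extract the repeat unit using the dot plot and mask with RepeatMasker.
- Rebuild any 2bit files and make sure LASTZ isn't using `[unmask]`, so lowercase stays excluded from seeding.
- If a test window still stalls, hardmask those intervals in an alignment-only copy, which preserves coordinates.

Search the whole assembly with the repeat units before restarting, to catch smaller arrays too.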